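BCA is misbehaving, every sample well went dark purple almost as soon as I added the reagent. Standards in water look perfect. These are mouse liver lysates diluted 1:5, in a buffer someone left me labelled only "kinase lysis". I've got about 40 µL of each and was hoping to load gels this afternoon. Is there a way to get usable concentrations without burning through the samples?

The buffer most likely contains DTT or mercaptoethanol, which reduces BCA's copper directly. Buffer alone turning purple will confirm interference.

Switch to Bradford. Dilute 2 µL of lysate into 18 µL of water and assay 5 µL in duplicate with 250 µL of reagent, matching the buffer concentration in your standards. That usually dilutes detergent enough, but adjust if readings fall outside the curve. If buffer alone stays green in BCA, the liver lysates are simply too concentrated, so repeat BCA at a further 1:10 to 1:20.

If you have no Bradford, run 2 µL of each on a gel, use a quick Coomassie stain, and balance loading by total lane intensity.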